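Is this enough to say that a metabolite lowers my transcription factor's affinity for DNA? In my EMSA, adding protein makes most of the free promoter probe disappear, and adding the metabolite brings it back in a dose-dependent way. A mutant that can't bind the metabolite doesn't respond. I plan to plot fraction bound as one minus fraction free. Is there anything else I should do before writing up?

Not yet. "One minus free" counts precipitated probe as bound. A metabolite that merely stops protein and DNA from clumping can produce your entire curve with hardly any affinity change. Your mutant would ignore it in that case too, because it cannot bind the metabolite.

The most useful thing is to account for all the probe. Load equal amounts, image the wells, and express free probe (F), discrete complex (C), well signal (W) and smear (S) as fractions of the total in the protein-free lane. Missing probe is 1 − F − C − W − S. Does C pay for the rise in F, or do W and the missing fraction? The latter suggests solubilization. So does metabolite-sensitive pelleting, especially if unrelated DNA also vanishes without forming bands.

Next, spin out any precipitate and measure Kd in solution without metabolite, with saturating metabolite, and with a nonbinding analogue. Kd(with)/Kd(without) must show an increase well beyond replicate error and the analogue's shift.

Your original plot is fine if binding is specific, wells are empty, signal is conserved and lost complex explains the gain.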